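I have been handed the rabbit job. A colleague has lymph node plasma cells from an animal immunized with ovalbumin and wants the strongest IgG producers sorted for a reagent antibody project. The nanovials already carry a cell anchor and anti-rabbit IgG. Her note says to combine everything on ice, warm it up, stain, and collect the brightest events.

I can't rely on ice alone, because these cells will still leak IgG onto each other's nanovials and make non-secretors look positive. I'll put unconjugated anti-rabbit IgG into the cells first, at about 25 µg/mL, and leave it there throughout cold loading. Then I'll rinse it out on a strainer before warming, so it can't soak up the real signal. I'll capture for only 30 minutes, since saturated nanovials would hide the best producers. These settings come from human cells, so I'll first check that blocking lowers background without losing bright events.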